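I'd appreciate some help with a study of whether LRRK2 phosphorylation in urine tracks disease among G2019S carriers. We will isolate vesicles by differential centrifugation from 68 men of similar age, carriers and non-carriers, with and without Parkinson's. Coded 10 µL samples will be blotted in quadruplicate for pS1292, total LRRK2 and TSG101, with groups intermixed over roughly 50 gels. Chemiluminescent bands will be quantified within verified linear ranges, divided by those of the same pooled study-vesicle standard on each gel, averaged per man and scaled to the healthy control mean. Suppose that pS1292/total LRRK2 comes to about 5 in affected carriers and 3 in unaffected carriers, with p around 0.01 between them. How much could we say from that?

Let's follow the protein. It leaves kidney and urinary tract cells in vesicles, sits in urine, and is spun down, with some lost to the early pellet with uromodulin and some left in the supernatant. Recovery and dilution could vary severalfold, but pS1292 and total LRRK2 travel together, so those losses largely cancel. To explain 5 versus 3, we would need to lose differently phosphorylated vesicles preferentially in one group, and nothing here suggests that.

Along the way, phosphatases could remove the phosphate while leaving the protein. We would need unaffected carriers' samples to lose roughly 40% more of their signal, which is unlikely if collection and storage were comparable. At the blot, both forms transfer alike, the bands are in linear range, and the common standard and intermixing keep gel differences from following diagnosis.

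We can therefore say that, among these male G2019S carriers, Parkinson's is associated with about 1.7-fold higher relative S1292 phosphorylation in urinary vesicles, with affected and unaffected carriers at five and three times the healthy control mean. That supports a candidate disease marker beyond genotype alone. It does not give absolute occupancy or brain kinase activity, or separate cause from effects of disease or treatment. To claim prediction, we would need to follow unaffected carriers over time.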